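A recovery step distorts a sample whenever it collects some kinds of material more readily than others. In mouse brain extracts, a model with loose plaques can lead the ranking for amyloid aggregates after moderate centrifugation, yet finish last after ultracentrifugation. The stronger spin probably removes fragments shed by those plaques during homogenisation.

Similarly, bacterial films stained with crystal violet may surrender different shares of their dye to ethanol. If treated films retain more, a real increase vanishes from the reading, and the missing dye appears only on further extraction. Both assays overlook something informative in the leftovers.

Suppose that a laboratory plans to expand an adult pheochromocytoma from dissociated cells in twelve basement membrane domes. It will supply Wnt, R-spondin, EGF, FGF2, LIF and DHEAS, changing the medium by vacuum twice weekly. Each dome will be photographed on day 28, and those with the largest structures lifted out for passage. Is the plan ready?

Every operation here favours one location, so anything accumulating elsewhere will be underrepresented. The dome corresponds to the assayed liquid, and the remaining well to the pellet or stained film. Yield will probably read low, by an unknown amount, and the wrong structures may be passaged.

The plan needs revision. In the few tumours described, organoids arise outside the dome from about two weeks. By four weeks, a cellular web inside has contracted into a dense cluster, just what selection by size would favour. Take wall-to-wall 4× scans at plating and weekly, and exclude clusters from the yield. Feed by hand, examining the withdrawn medium. Allow five to nine weeks before passage, then collect the medium and floor rinse before dissolving the dome, keeping clusters apart.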